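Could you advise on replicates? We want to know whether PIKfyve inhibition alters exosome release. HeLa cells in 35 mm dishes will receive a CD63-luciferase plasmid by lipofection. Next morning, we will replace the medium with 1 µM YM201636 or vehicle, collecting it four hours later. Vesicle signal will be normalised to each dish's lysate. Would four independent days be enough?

Uneven expression would be most people's worry, but your lysate normalisation allows for it.

Before counting days, notice that your treatment goes straight onto the remains of the previous step. Aspiration leaves a different amount behind in each dish, and if that residue interferes with the treatment, you get both scatter and a bias that replication cannot remove.

Here the residue is transfection reagent, with which YM201636 has been seen to precipitate readily. Neither the mechanism nor the amount lost is known, but a real effect on release could look small and irreproducible. Vacuoles won't certify the dose, since a tenth of yours already produces mild ones.

Wash every dish, including vehicle, at least three times with about 2 mL of warm complete medium, then add drug diluted in fresh medium and start the collection clock. Inspect for crystals after dosing and before collecting, and repeat with more washes if you find any. Use the day-to-day variation from a pilot done this way to decide whether four days will suffice.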